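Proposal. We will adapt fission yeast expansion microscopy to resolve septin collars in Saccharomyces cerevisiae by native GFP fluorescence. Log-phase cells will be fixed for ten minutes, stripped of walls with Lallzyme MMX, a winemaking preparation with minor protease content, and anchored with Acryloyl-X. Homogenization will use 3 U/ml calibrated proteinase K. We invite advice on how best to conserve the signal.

Review. You are borrowing a barely sufficient treatment together with an impure reagent that has overlapping activity. Such pairs can work as a unit, so that silencing the impurity leaves the intended treatment underdosed.

In fission yeast, Lallzyme's protease seems to contribute to homogenization, and inhibiting it at this proteinase K level gives patchy or failed expansion. I can only suspect the same in budding yeast, but it would make your collars look narrow or irregular.

I recommend leaving that protease active. Conserve GFP by withholding detergent before wall digestion and by adding 0.05% fresh glutathione at gelation. Since the species is new, titrate proteinase K around 3 U/ml, and adopt the lowest dose at which cells and nuclei both enlarge about fivefold. At that dose, compare wall digestion with and without PMSF once. If the dependence carries over, the inhibited cells should expand less or lose their shape.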